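Anyone watching women adjust photographs of men's faces for attractiveness might conclude that slimmer is simply preferred. The preference holds across groups of raters, yet disappears, for unknown reasons, with 3D faces shown from two angles.

Similarly, a PCR trace of long DNA repeats can show peaks that look like distinct populations. Measuring the same product again preserves them, but a fresh reaction moves them, possibly because few long molecules amplify. Both results look secure while an influential choice stays fixed.

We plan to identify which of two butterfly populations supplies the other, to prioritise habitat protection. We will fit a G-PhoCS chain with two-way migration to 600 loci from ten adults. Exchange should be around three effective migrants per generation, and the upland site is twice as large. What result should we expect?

Here the fixed choice is the chain, corresponding to the image format or the single reaction. It may well name a convincing source. However, above about one migrant per generation, another run can change the rate and reverse the direction, probably because the populations are almost freely interbreeding. We could protect the wrong site. Like independent PCR traces, separate chains should be compared to see what recurs, and chains that conflict should not be pooled.

1. Compare Nm across three or more differently seeded runs.
2. If either direction exceeds about 1, distrust both.
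3. Test recovery of direction on matched one-way and symmetric simulations, in replicate.
4. Unless runs and simulations both justify naming a source, report high gene flow with direction unresolved.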